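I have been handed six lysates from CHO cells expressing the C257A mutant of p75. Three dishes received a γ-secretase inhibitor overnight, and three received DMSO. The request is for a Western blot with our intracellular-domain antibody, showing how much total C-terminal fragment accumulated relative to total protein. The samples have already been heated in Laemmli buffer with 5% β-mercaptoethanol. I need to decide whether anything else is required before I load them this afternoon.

Could I lose monomer signal here? That can happen when p75-CTF is prepared without reductant to protect its Cys257 dimer. The fragment smears, probably through aggregation, and 1% β-mercaptoethanol is used to clear the lane while keeping the dimer. But my samples already contain 5%, and this mutant has no Cys257 link to preserve. Ordinary reducing conditions are right for measuring total fragment. I will load the tubes as they are, measure the band near 25–30 kDa, normalize to total protein and compare inhibitor with DMSO.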